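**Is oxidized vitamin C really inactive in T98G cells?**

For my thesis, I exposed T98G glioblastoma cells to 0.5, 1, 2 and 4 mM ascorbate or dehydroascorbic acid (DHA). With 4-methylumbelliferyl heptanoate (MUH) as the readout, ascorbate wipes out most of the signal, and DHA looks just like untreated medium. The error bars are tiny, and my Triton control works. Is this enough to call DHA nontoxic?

**Best answer**

No, the DHA result needs an independent readout. MUH reports esterase activity, and glioblastoma wells given DHA can retain nearly full fluorescence with only around half the usual protein. The remaining cells might be more active, though that explanation is untested. Small error bars show precision, and Triton and ascorbate show only that MUH detects those treatments.

Run fresh plates for 24 and 48 hours. After reading MUH, immediately wash the same wells twice with cold PBS and fix them in 10% trichloroacetic acid (30 minutes, 4 °C). Rinse four times with water, dry, and add 0.4% sulforhodamine B (SRB) in 1% acetic acid for 10–30 minutes. Rinse with 1% acetic acid, dry, dissolve in 10 mM Tris base, and record A520 minus A620. Plot both assays as blank-subtracted percentages of control, alongside counts from parallel wells.

Evidence comes from few lines, so yours may show no gap. If SRB and counts do drop, trust them and describe DHA as weaker than ascorbate but active. Check a dead-cell stain before saying it kills.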